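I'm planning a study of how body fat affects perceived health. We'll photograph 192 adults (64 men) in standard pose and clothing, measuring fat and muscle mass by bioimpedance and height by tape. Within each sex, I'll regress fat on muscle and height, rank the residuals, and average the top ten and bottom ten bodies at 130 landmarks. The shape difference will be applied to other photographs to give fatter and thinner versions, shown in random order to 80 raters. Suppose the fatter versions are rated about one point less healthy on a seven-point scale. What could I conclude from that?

Let's follow fat from the volunteer to the rating. It first becomes a bioimpedance estimate, which also reflects hydration, and then a residual after we remove muscle and height. Could our extremes differ in something besides fat? Measurement error will misrank some people, but we are comparing tails roughly three to four residual standard deviations apart. Hydration would have to rival the real variation in fat to spoil that, which is unlikely in a varied adult sample. It would mostly make the true contrast smaller than its nominal kilograms.

Next, those people become two average shapes. The residuals are uncorrelated with measured muscle and height, but groups of ten can still differ by chance, by roughly half a standard deviation, and posture or frame can tag along too. That is small beside the selected fat difference, and we can check the group means and inspect the averages. Ten of 64 men is also a less extreme selection than ten of 128 women, so we should express each transform in kilograms before comparing sexes.

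Then the landmarks carry shape onto new photographs, leaving behind skin texture, colour and any contours hidden by clothing. This narrows our claim to shape, but it also holds identity and clothing constant. Warping artefacts could lower ratings, though they would need to be conspicuous and mainly in the fatter versions to cost a full point. Moderate, equal warps in both directions make that unlikely.

So we can conclude that the body shape associated with more fat, at about the same muscle and height, causes these bodies to look around one point less healthy to these raters than the thinner shape does. That applies to the range we tested. Two levels cannot locate an optimum or show that thinner always looks healthier, and the ratings do not measure actual health.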